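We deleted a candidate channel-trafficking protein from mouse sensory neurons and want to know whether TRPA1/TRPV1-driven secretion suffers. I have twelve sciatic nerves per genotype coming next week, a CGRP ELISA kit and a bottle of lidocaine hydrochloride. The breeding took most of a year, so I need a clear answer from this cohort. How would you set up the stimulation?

Most people would reach for 30 mM lidocaine, expecting a bigger response. That lowers wild-type release and recruits channel-independent secretion, partly from intracellular calcium stores, until even nerves lacking both channels look normal.

Put every nerve into the 10 mM comparison, where losing either channel costs over 90% of the response. Collect two five-minute buffer fractions, then one five-minute lidocaine fraction, at 32°C and pH 7.4. Subtract the second fraction's CGRP from the third's and compare genotypes by Mann–Whitney test. Near-total loss would not distinguish one impaired channel from two.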